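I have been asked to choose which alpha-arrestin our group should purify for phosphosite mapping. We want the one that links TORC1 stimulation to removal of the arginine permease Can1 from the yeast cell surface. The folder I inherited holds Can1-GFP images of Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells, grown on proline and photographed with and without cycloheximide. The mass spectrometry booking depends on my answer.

On proline, cycloheximide internalises Can1 even when Art1, Bul1 and Bul2 are all missing, so these images could make me discard the right proteins. The evidence for that bypass is limited, so I will keep a proline set for comparison.

My choice will rest on repeating the treatment in cells grown on 10 mM ammonium sulfate, where the response needs Bul1/2. I must exclude arginine, lysine and histidine, since substrate transport can point me towards Art1. If we have to keep proline, I will trigger with ammonium instead, using ypt6Δ strains to block recycling.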